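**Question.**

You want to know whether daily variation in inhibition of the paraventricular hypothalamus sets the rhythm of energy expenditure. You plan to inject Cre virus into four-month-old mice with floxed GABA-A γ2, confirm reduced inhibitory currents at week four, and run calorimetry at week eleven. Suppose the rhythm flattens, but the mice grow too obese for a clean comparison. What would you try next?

**Model answer.** The manipulation is permanent, and its validation comes long before its readout. Stress that accumulates can destroy the cells under study, producing effects credited to something subtler. Similarly, a toxic protein delivered by viral vector can seem to travel between neurons, possibly because dying terminals release the vector itself.

Here the stress is continuous disinhibition. Adult γ2 deletion can kill these neurons by weeks eight to twelve, probably by excitotoxicity, and lesions of this nucleus cause both obesity and flat rhythms. Restricting food would leave that ambiguity intact.

I would first stain for cleaved caspase-3 and count neurons, independently of the viral reporter, at weeks four, eight and eleven. I would then combine the floxed allele with a Cre-activated constitutive γ2 copy and inject adults, expecting a modest weight gain. Before interpreting calorimetry, I would confirm near-normal, constant protein at four times of day, inhibitory currents without a day–night difference, and survival to the endpoint.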